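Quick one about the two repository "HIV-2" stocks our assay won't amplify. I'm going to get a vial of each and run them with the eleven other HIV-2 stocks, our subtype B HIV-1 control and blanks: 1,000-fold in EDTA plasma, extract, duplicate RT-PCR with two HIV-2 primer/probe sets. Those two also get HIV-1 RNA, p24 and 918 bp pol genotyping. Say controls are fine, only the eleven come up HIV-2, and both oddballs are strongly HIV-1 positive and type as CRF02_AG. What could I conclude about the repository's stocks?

HIV-1 and HIV-2 differ enough in sequence that type-specific PCRs generally see only their own virus. A negative HIV-2 result alone is ambiguous, because a divergent HIV-2 could mismatch your primers, although failing with two sets makes that less likely. HIV-1 RNA and p24 add positive evidence from two different analytes, and the sequence settles the identity, since 918 bp of pol is ample to tell the two viruses apart. CRF02_AG is an HIV-1 group M recombinant common in West Africa, where HIV-2 also circulates.

The one thing I'd ask before going to the repository is whether tubes could have been swapped at your end. That would need a source of CRF02_AG, and the only known HIV-1 in your run is subtype B, which the genotyping would recognise. A swap among the HIV-2 stocks would just move the negatives around, and all eleven others behave correctly. Stray amplicon wouldn't produce p24, and trace carryover wouldn't give strong signals with clean blanks. You'd also be seeing the same two stocks fail again from newly obtained vials. A bench mix-up doesn't explain those results.

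So you could conclude that those two stocks, as supplied, contain HIV-1 CRF02_AG with no detectable HIV-2, and are mislabelled. Your assay was right not to amplify them, and they shouldn't count against its sensitivity. The other eleven are confirmed as containing HIV-2. The results wouldn't tell you when the error arose, whether at the original typing, during propagation or in cataloguing.

Drop the two from your HIV-2 panel, relabel your vials, and send the repository the lot numbers, assay results and pol sequences so that it can check its seed stocks and notify other recipients.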